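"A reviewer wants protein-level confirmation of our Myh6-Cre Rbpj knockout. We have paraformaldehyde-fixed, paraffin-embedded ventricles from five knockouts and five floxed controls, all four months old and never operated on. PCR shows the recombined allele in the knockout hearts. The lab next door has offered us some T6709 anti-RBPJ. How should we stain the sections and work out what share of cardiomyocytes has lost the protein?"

Resting adult myocardium contains RBPJ but has little Notch activity, and T6709 staining appears to depend on that activity. Your controls would probably look as empty as your knockouts, even with amplification. Order a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4.

Heat-retrieve at pH 9 and block with 5% BSA. Leave D10A4, initially at 1:300, and mouse anti-α-actinin on the sections overnight at 4°C. Follow with fluorescent secondaries for an hour at room temperature, and use wheat germ agglutinin and DAPI to identify myocyte nuclei.

Settle on the dilution that best distinguishes the genotypes. Control nuclei should be distinctly positive, as should non-myocytes in the knockouts. The share you want is 1 − (fraction of myocyte nuclei positive in knockouts ÷ fraction positive in controls).

Not every lab sees the same difference between these clones, so accept the borrowed aliquot and try it beside D10A4 on a control heart. Include an infarcted section to show that the aliquot is active.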